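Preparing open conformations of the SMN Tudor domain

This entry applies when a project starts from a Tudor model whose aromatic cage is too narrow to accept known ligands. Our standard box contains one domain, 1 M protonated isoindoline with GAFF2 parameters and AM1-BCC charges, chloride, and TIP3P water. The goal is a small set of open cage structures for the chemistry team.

1. Run an unmodified pilot and inspect cluster sizes and ring-centre g(r). Persistent stacks with a strong 3.5–6 Å peak mean the cage is being deprived of free probes. Positive charge does not ensure dispersal.
2. If stacks form, anchor an uncharged dummy at each aromatic ring centre. Set the dummy–dummy Lennard-Jones parameters to Rmin = 12 Å (Amber Rmin/2 = 6 Å) and ε = 0.0001 kcal/mol. This essential step blocks stacking while barely affecting distant probes.
3. Zero all other dummy pairs with changeLJPair, because default combining rules would repel water and cage residues.
4. Require g(r) to lose its peak and flatten near one. Support for these settings is limited, so check every system.
5. Start with ten 20 ns replicas, dropping the first 10 ns of each for mixing. Run pyrimidine separately, since different probes can favour different shapes.
6. Cluster on cage side-chain RMSD. Closed states usually dominate, so examine minor clusters visually and by volume and cross-cage distance.
7. Dock known ligands, aiming for an RMSD below 2 Å, to establish that the openings are useful.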